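A hasty reader, seeing no extra mutants after strong ultraviolet exposure, might decide that a bacterium lacks the machinery for induced mutation. Yet some such pseudomonads respond vigorously to a far weaker exposure. The strong one probably kills the cells that would have been counted.

Weak chemical tagging of ketones in natural organic matter is similarly easy to blame on insufficient reagent. For reasons unknown, too much gives nearly the same poor result. When output rises and then falls with dose, one low value cannot reveal which side of the peak it lies on.

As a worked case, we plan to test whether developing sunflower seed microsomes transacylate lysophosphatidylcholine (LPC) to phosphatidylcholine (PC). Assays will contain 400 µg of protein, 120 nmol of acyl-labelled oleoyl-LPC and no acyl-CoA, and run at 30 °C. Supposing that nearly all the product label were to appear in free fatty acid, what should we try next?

Once again, a negative would rest on a single heavy dose, which may lie beyond the peak. LPC stands where the light and reagent stood, and PC where the mutants and tagged ketones did, though no common mechanism is implied. In safflower microsomes, a large LPC excess seems to favour hydrolysis, with the cause and threshold unknown. For sunflower this is only a suspicion, but declaring transacylation absent would be premature.

Measure the sunflower membranes' endogenous LPC by thin-layer chromatography followed by gas chromatography with an internal standard. Safflower's 14 nmol/mg is only a guide. Calling the amount per tube E, run 15-minute time courses at 0.5, 1, 2 and 5 times E, alongside the original dose. If excess is the trouble, the transacylated share should be higher near E. Check diacylglycerol for label and count it with PC as a probable downstream product. For the final measurement, keep added LPC, A, at or slightly below E, and correct specific activity by A/(A + E).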